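A count measures amount only while each object contains the same amount. In some cell lines, a fluorescent protein recruited to damaged mitochondria piles into one or two large spots. A drug can shrink and dim those spots considerably while their number barely moves.

Colony counts have a related weakness. Xylitol toughens oral biofilms, probably by fastening cells to their matrix, so routine dispersal leaves chunks. A chunk of many living cells is expected to give one colony, exaggerating the kill. Neither tally registers what is inside the thing tallied.

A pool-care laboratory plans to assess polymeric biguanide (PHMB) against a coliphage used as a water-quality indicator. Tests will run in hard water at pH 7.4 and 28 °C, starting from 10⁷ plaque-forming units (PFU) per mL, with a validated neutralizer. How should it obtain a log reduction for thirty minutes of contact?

The available readout again ignores contents. Like the spot or the colony, a plaque may stand for one particle or many. If treatment packed survivors in tens, the laboratory would credit it with an extra log.

PHMB can clump undamaged dairy phages, and clumping has also been reported for a coliphage. For this strain and water it remains a suspicion, which neutralizer validation cannot dismiss. There is no brightness to total and no validated way to separate the particles, so the titers must be checked against each other.

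Neutralize samples taken at 0, 2, 10, 20 and 30 minutes, alongside a water control, and calculate titers from consecutive tenfold dilutions. Repeated disagreement between dilutions, or rebounds exceeding control scatter, means that inactivation cannot be quantified. Otherwise report a PFU reduction, and use electron microscopy to distinguish stable clusters from broken particles.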